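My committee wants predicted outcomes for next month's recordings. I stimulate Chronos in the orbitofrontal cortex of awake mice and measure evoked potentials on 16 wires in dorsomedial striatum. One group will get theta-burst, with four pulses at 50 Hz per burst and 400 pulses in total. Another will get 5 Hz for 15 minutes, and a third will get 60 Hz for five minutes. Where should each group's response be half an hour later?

Predict no appreciable change after theta-burst or 5 Hz, and strong depression after 60 Hz. Slice rules would have the first group rising and the second falling. They hold in certain awake preparations, but here they can be wrong by nearly the entire predicted effect.

Tell your committee that the evidence is slim and other labs' outcomes are mixed, so you will test these predictions. Add time-matched mice receiving test pulses only. Normalize amplitudes to a 30-minute baseline, average the wires per mouse, and report each group's change minus the controls' change with its confidence interval.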